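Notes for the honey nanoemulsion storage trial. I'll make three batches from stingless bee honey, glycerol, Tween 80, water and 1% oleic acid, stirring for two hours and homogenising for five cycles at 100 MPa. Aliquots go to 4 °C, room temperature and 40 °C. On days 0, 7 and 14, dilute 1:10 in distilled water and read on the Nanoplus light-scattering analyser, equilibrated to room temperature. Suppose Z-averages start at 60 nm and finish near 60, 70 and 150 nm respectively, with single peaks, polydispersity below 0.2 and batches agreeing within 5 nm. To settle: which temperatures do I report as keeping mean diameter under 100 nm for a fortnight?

Light scattering converts diffusion into diameter using the viscosity you enter, so the honey and glycerol left after dilution deserve a thought. Using water's viscosity would inflate your sizes, by roughly 10 to 30% at most for plausible recipes diluted tenfold. That only makes the two passing results safer, and you would need a 50% overestimate to bring 150 nm down to the limit. It also cannot explain the 2.5-fold growth, since every sample is diluted alike.

The other possibility is that large droplets cream and escape sampling, leaving a deceptively fine emulsion below. Droplets this small cream negligibly in a fortnight, though, and your narrow single peaks give no hint of a coarse population, to which light scattering is very sensitive. Checking for surface oil and gently inverting before sampling is enough.

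On those results, report 4 °C and room temperature as keeping the mean diameter below 100 nm for 14 days, specifying Z-average after 1:10 dilution in water. Size was unchanged at about 60 nm at 4 °C and rose modestly to about 70 nm at room temperature. Storage at 40 °C fails, reaching about 150 nm.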